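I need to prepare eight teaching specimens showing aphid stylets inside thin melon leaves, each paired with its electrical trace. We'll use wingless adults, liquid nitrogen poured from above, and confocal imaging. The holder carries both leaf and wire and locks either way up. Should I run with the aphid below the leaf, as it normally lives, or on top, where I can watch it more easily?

The choice decides whether a stream of liquid lands on something that is barely held in place. Staying attached through preparation says little about surviving a new stress. Enzymes bound to mineral particles by a peptide withstand ordinary washes, yet leach into a releasing solution when too lightly crosslinked. That release is chemical and mine would be mechanical, but either way I'd be examining a surface that had lost the thing I wanted.

An aphid on top takes the full stream, which tends to throw it off and tug out the stylets. I'd have good traces and little to show beside them.

So the aphid goes below. I'll let it grip the upturned underside, turn the holder gently, and check that the waveform continues. Then I'll pour on the upper face and follow immediately with powdered dry ice. Bodies usually break away, so I'll search those leaves for stylets too. With only one freeze in two or three retaining them, eight specimens means sixteen to twenty-four attempts, and a few more for dissection damage.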